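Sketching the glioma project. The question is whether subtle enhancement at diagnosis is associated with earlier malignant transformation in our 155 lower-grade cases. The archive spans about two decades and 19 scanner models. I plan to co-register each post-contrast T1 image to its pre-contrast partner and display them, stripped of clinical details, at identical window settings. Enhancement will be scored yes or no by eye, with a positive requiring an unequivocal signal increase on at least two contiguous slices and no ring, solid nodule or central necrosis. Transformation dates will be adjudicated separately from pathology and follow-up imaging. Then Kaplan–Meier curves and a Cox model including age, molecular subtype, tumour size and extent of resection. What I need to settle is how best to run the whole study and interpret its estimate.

The exposure is a visual judgement, so reader dependence deserves attention first. Borderline cases will divide readers, but registration, an unequivocal increase and the two-slice rule restrict that latitude. With outcomes concealed, the remaining errors should mostly weaken an association. Creating one would require errors that track prognosis beyond the adjusted covariates, which is less likely.

The scanners are a second consideration. MRI intensity has arbitrary units, so identical windows are comparable only when the paired images share sequence and scaling. A gain difference brightens normal brain too, however, and a reader can distinguish that from focal enhancement. Mismatched sequences and older, thicker slices are more likely to hide faint uptake. Serious confounding would require detection and outcome both to vary substantially with era, which can be checked directly.

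Timing also matters. Extent of resection is unknown at diagnosis, and some enhancing tumours may already be transforming. A short wait for surgery makes the first point minor, but a cluster of early events would change the interpretation from forecasting to detection.

The study can proceed on the planned design. Set windows within each pair, scaling to normal white matter where needed, and flag pairs with different sequences. Have two readers score independently, report their agreement and resolve differences before linking outcomes. Fix the transformation criteria in advance so that persistence of the original faint enhancement never qualifies. Enter resection as a time-dependent covariate, check proportional hazards, and repeat the model with adjustment for era and with a postoperative landmark excluding early transformations. If deaths without transformation are common, show cumulative incidence curves alongside Kaplan–Meier curves. A hazard ratio above one then means that visible subtle enhancement is associated with earlier detected transformation among otherwise comparable patients, probably somewhat diluted by scoring error. Persistence after the landmark would support its value as a forecast.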